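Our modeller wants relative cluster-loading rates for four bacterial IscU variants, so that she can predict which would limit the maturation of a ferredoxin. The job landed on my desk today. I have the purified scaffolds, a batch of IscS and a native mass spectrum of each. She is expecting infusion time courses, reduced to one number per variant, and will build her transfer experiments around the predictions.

Most people would start by mixing everything in ammonium acetate and adding more IscS if the reaction dragged. But acetate inhibits assembly, and a restricted sulfur supply could make all four variants look alike in her model. Extra enzyme would pile up +32 Da sulfur adducts. Why acetate inhibits is unproven, but my choice is clear: I need ammonium formate, and I need to measure the inhibition that remains in it.

First, I will deplete all four scaffolds of zinc to the same degree, since it blocks iron binding. Below 2 ppm oxygen, I will move them and IscS into deoxygenated 200 mM ammonium formate, pH 8.0.

My mixture will be 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, started with 0.2 µM IscS. That gives one enzyme per fifty scaffolds and keeps IscU under 15 µM, above which some nebulizers clog.

Next comes the benchmark. I will watch each variant anaerobically at 456 nm, both in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, and calculate ε = A/(IscU concentration × path length). Dividing the initial formate slope by the Tris slope tells me how much activity survives. If the variants change order between buffers, I cannot give her a single ranking.

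Only then will I infuse fresh reactions, straight after adding enzyme, noting the dead time and collecting for 25–30 minutes. I will plot cluster-bound signal over total IscU signal and lay it against the optical curve.

The product should be roughly 174–176 Da heavier than bare IscU, and should move about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. Sulfur adducts do not count, as they appear even without iron.

She will get ratios between variants in formate, with a note that they cannot stand in for rates in a cell.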